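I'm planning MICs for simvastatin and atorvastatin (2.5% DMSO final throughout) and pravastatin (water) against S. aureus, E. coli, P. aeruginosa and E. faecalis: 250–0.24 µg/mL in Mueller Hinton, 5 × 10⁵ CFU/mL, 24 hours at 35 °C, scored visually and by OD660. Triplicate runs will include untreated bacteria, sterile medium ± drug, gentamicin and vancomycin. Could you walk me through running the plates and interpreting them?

The main thing to watch with these compounds is solubility. Simvastatin in particular may cloud the highest wells, which could look like growth. Your sterile drug wells cover this, provided they span the concentrations and are incubated alongside the rest. The DMSO is a smaller concern: 2.5% may slow growth slightly, but it is well below what normally prevents these organisms from growing, and it is constant across the series. Include it in the untreated wells for those two statins, and use plain broth for pravastatin.

For the plates, make eleven twofold dilutions in DMSO starting at 10 mg/mL. Dilute each 1:20 in cation-adjusted Mueller Hinton, mix well and promptly combine 100 µL with 100 µL of bacteria at 10⁶ CFU/mL. That gives 250–0.24 µg/mL, 2.5% DMSO and your intended inoculum. If the intermediate precipitates, add 5 µL of stock directly to 195 µL of suitably inoculated broth. Prepare pravastatin equivalently in water, confirm the inoculum by plating, and incubate covered for 24 hours at 35 °C. Record whether simvastatin is the lactone or the hydrolysed acid, since their activities differ.

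Accept a run when the growth controls are turbid, the sterile controls show no growth and the antibiotics fall within range for your reference strains. Vancomycin checks the two Gram-positives, while gentamicin checks S. aureus and the Gram-negatives and is naturally weaker against E. faecalis.

Your plan should give interpretable MICs. Read the lowest concentration without visible growth, supported by OD660 after subtracting the matching drug blank, and use viable counts for any well obscured by precipitate. Report growth throughout as >250 µg/mL, noting where precipitation makes the concentration nominal. I would expect any activity to be clearest for simvastatin against the Gram-positives, with atorvastatin weaker, pravastatin probably inactive, and Gram-negative MICs at or beyond the top of your range.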